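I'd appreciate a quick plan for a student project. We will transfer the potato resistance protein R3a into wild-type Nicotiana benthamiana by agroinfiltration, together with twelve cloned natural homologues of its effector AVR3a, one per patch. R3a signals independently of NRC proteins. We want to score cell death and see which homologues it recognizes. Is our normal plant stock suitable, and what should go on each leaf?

R3a's independence from NRCs settles the choice of plants. Some transferred sensors, such as Solanum americanum Rpi-amr5 and Rpc2, kill without an effector by activating the host's NRC helpers, and are assayed in nrc2/3/4 knockouts with donor NRC2. A receptor that doesn't use those helpers gains nothing from that exchange.

Alongside your test patches, place R3a alone, each homologue alone, empty vector, and R3a with the recognized form of AVR3a. Count death that needs both receptor and homologue as recognition, and go ahead with your normal stock.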